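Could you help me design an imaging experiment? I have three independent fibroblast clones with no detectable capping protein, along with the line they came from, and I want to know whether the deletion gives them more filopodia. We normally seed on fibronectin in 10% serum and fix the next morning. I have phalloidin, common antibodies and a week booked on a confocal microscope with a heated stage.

The most important change to your routine is to test surfaces of different adhesiveness. Fibronectin alone could give you a false negative, because these knockouts respond to it by accumulating stress fibers and large adhesions. Their filopodia emerge where they grip poorly. Higher membrane tension in well-spread cells is a proposed reason, though it remains untested.

**Prepare three surfaces.** Make plain glass and poly-L-lysine your primary conditions. A reasonable starting recipe is 0.01% poly-L-lysine for 30 minutes, followed by water washes. Coat a third set with 20 µg/mL fibronectin for an hour. Put all four lines on each at low density, so that every surface has its own parental baseline.

**Settle the timing.** Run a pilot at, say, 3, 6 and 18 hours. Use the earliest point when all lines are attached and the parental cells have finished spreading. Keep your serum concentration identical throughout, since matrix from serum and from the cells can make glass adhesive.

**Fix and image.** Apply prewarmed 4% paraformaldehyde for 20 minutes, pipetting slowly because the knockouts will wash off easily. Stain for actin with phalloidin and for vinculin. Collect stacks and project them, or you will miss filopodia above the coverslip. Set the exposure on the knockouts, which may be several times brighter.

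**Compare the effects.** Count filopodia on each cell and measure them from the cell margin to the tip. For each clone and surface, calculate effect = knockout mean − parental mean. Then see how that effect changes between surfaces. There is no dependable figure yet for how large it should be.

**Check your interpretation.** Few filopodia alongside thick actin cables and enlarged vinculin patches suggest that adhesion is hiding the phenotype. Use the heated stage to record cells on glass and poly-L-lysine, and separate extending filopodia from retraction fibers. Attach the substrate to every conclusion you write.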